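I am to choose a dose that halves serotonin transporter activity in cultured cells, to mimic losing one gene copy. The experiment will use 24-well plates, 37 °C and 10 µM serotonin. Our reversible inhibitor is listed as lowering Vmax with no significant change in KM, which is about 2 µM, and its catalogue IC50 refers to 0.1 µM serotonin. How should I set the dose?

I would be borrowing a potency from a mostly idle protein and applying it to a busy one. A cycling protein piles up just before its slowest step, so anything that favours that shape binds better as the workload rises.

This transporter rests facing outward, but with plenty of serotonin it collects facing inward, waiting on its potassium-bound return. If our compound prefers that state, its IC50 could be about threefold lower in my experiment. The catalogue dose would then remove roughly three quarters of uptake, and I would credit the consequences to losing half. Such a preference should also lower KM, but estimates from inhibited uptake can be uncertain over a fivefold range.

So a lower Vmax with a seemingly steady KM doesn't promise me a constant IC50. I'll run full inhibition curves side by side at 0.1, 2 and 10 µM serotonin, keeping uptake linear and preincubation identical. I'll divide the IC50 at 0.1 µM by that at 10 µM and attach a confidence interval to see whether potency moves. My working dose will come from the 10 µM curve.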